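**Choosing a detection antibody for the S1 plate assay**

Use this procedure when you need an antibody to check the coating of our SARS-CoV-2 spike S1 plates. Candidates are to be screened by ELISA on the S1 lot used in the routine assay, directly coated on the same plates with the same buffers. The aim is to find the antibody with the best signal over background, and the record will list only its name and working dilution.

1. Titrate each candidate on S1 and blank wells, because specific signal under routine conditions is what counts.
2. Include a known S1 binder, so that failed coating is not mistaken for poor antibodies.
3. Drop the negatives without testing domains. With at least one pair of commercial fragments, antibodies can miss S1 yet bind its N-terminal domain, which matters when assigning epitopes. Here, an antibody that misses this S1 cannot do the job, wherever it binds.
4. Choose the candidate with the best reproducible signal-to-background ratio, and record its dilution.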